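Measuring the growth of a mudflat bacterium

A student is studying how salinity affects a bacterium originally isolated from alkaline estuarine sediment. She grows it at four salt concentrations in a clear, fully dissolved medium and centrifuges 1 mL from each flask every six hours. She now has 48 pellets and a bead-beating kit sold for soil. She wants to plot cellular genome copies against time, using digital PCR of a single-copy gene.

Such counts arise from a chain of events in which cells are collected, beads break them, and some of the released DNA survives purification to be measured. Anything else in the bead tube can affect that share.

When the tube contains sediment, even an ordinary 200 mg portion, the particles may bind DNA or protect cells from breakage. The loss can exceed the contribution of attached cells, so washing cells off before lysis may raise yield. The benefit varies among laboratories and materials, and it should be checked for each solid by comparing whole-cell spike recovery with and without the particles.

Here the organism grew in a fully dissolved medium. Its pellets contain no sediment, and a separation step would only offer another chance to lose cells.

The student should therefore resuspend each pellet in lysis buffer, bead-beat and purify as the kit directs. She should include an extraction blank and test a dilution for inhibition. Recovered copies per mL of culture equal copies per µL of eluate multiplied by elution volume in µL, divided by the 1 mL harvested.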